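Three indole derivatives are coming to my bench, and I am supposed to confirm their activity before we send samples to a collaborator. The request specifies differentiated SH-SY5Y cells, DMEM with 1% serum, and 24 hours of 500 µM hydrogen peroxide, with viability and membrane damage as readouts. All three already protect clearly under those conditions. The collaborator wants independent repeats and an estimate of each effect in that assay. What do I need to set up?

The natural first move is to repeat the existing DMEM assay on fresh cultures, with N-acetylcysteine as the positive control. Is there a reason to do more?

I know when that design misleads. In differentiated SH-SY5Y cells, carnosic acid looks inactive in DMEM with 1% serum, although it protects against the same peroxide dose in Neurobasal/B27, where the injury is heavier. N-acetylcysteine protects in both and so gives no warning. Anyone about to discard a DMEM-negative compound should therefore compare the two media at matched injury.

But my three compounds already protect clearly in DMEM. Whatever hides carnosic acid's effect there, it is not preventing us from seeing theirs, and the collaborator is asking about this very assay. One medium will do.

1. I'll differentiate independent cultures in 10 µM retinoic acid for six days.
2. The day before dosing, I'll change them into high-glucose DMEM with 1% fetal bovine serum and antibiotics.
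3. I'll add 500 µM peroxide for 24 hours, along with vehicle, each indole at its established concentration, or 1 mM N-acetylcysteine.
4. Each plate will carry the usual vehicle-only wells for the healthy baseline, compound-only wells for toxicity, and cell-free wells for interference with the reagents.
5. I'll measure viability with WST-1 and membrane damage by lactate dehydrogenase release.
6. For each readout, percent protection will be 100 × (indole with peroxide − peroxide alone) / (vehicle without peroxide − peroxide alone). Zero means no rescue, and 100 means a return to the uninjured value.
7. I'll report the mean and confidence interval across independent cultures, stating the medium and peroxide dose.

That supplies what the collaborator needs. I'll seed the first culture on Monday and run the confirmation in DMEM as requested.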